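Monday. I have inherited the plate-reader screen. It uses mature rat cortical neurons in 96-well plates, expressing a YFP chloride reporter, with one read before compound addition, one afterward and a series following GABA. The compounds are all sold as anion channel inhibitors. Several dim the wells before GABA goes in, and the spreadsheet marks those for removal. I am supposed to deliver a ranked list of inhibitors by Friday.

I should rerun the marked compounds in low chloride, and check their effects on voltage, before discarding any. An inhibitor that depolarizes neurons can drive chloride in through whatever remains open. Just 10 mV lifts the passive equilibrium level by about half, and averaging over a well won't remove that.

I'll pair normal wells with wells in which gluconate leaves about 8 mM chloride, all with tetrodotoxin and their own vehicle controls. If the dimming vanishes in gluconate, influx is likely. If it survives, I'll suspect acidification or compound optics. Sister wells need a pH dye, since the substitution can itself shift pH.

The reader tells me nothing about voltage, so I'll book current-clamp time for compound, GABA and both together. Gramicidin patches will show whether the cells sit positive to chloride reversal, as passive entry requires. Even then, I'd need to prevent the dimming by clamping voltage to establish the cause.

For Friday, I'll rank GABA responses from each settled post-compound baseline and list baseline shifts in their own column.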